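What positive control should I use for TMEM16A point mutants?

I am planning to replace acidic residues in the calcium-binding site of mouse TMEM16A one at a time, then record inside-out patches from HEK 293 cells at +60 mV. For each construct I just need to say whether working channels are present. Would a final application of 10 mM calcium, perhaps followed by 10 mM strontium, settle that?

It settles the matter when you get a current, as you will with calcium for most single mutants. When you get nothing, apply cadmium before deciding.

D734R ignores both of your proposed solutions, and D734A and D734C ignore the strontium, yet all three give robust currents in millimolar cadmium. On wildtype, cadmium is weaker than calcium by about three orders of magnitude. Its potency simply suffers much less from single substitutions at E698, E701, E730 and D734, for reasons that remain unresolved.

Use 10 mM CdCl₂ with 140 mM NaCl and 10 mM HEPES at pH 7.2, delivered to the cytoplasmic face at +60 mV. Don't make it from your EGTA-containing bath, because chelators take up the cadmium. Confirm that the response washes out and that untransfected patches have none.

A response means that channels are present and can open, though it doesn't show that their calcium site is intact. Leave constructs that also ignore cadmium listed as undetermined, and score those that open only in cadmium as functional with impaired activation.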